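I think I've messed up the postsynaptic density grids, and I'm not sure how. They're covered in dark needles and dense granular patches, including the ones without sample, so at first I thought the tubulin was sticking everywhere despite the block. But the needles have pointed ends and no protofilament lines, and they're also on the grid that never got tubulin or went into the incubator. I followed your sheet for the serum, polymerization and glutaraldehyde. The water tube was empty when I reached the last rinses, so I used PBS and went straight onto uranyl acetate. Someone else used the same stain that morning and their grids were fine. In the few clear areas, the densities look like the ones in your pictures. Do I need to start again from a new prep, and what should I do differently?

You almost certainly don't need a new prep. Phosphate from the PBS precipitates uranyl acetate, giving just those needles and granular patches. That explains the grids without sample, and the normal densities in the clear areas suggest your material is fine.

Make new grids from the same prep, since the precipitate won't wash off cleanly. Keep everything the same through glutaraldehyde, then rinse across three or four 50 µl drops of ultrapure water, about 10 seconds each. Touch the grid to one drop of uranyl acetate, move it to a second for 30 to 60 seconds, blot and air dry. Rinse the forceps too, because PBS trapped between the tips can carry over.

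Stain one blank grid this way first. If it still has crystals, take a fresh aliquot of stain in case yours picked up PBS, and spin or filter it. Keep the old grids, as the clear areas may show whether the polymerization worked, though I wouldn't count from them. Laying out all the rinse drops before you start will save you getting caught short again.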